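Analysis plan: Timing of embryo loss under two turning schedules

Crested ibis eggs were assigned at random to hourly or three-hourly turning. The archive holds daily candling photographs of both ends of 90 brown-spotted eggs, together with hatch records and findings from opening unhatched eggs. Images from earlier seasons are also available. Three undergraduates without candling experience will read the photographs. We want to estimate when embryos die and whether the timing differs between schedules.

Every estimated death date depends on the daily status calls, so the primary criterion will be the air-cell boundary. Shell markings can obscure vessels and blood rings, and vessels also recede from view late in normal development. Requiring them could create false deaths and misdate real ones.

1. We will assemble references of known status for each age from earlier seasons. Eggs that hatched will establish when the boundary becomes dependable, probably by about Day 12. Earlier blurring will count as inconclusive.

2. Readers, blind to schedule and outcome, will locate the bright space in each blunt-end image. They will enter alive for a sharp, smooth border, not alive for a blurred border or indistinct cavity, and unreadable for an inadequate image. Absence of vessels will carry no weight.

3. Ambiguous calls will be settled from the pointed end. A distinct shadow edge and uniform darkness will support life. Shadow area will not decide a call, because decomposed yolk can look equally large.

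4. Eggs that never develop a sharp border will be reviewed for a growing, clearly edged shadow around Days 4–6. This review and the findings at opening will help separate deaths from infertility.

5. Before full scoring, readers will complete a blind pilot without reference images among the test items. We will calculate correct alive calls divided by living cases, correct dead calls divided by dead cases, and kappa between readers. Overall accuracy flatters readers when most embryos live. Logistic regression against true status will compare features, accounting for reader and repeated images of each egg. These checks matter because the boundary has limited support and is unvalidated alone.

6. Each death will be placed between the last evidence of life and the first persistent, conclusive not-alive call. Schedules will be compared by interval-censored survival analysis, repeated for each reader and with intervals extended earlier, since blurring follows death.

7. Any egg still incubating will be candled by an experienced keeper before disposal.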